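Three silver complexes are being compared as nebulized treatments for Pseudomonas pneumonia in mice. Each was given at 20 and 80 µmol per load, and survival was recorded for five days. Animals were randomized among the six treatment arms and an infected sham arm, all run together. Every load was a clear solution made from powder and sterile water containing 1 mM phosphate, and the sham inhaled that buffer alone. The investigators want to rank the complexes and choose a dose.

Start with what determines survival in an arm. For compound c at dose d in vehicle v, write:

S(c, d, v) = B(v) + E(c, d) + I(c, d, v).

B is survival with the vehicle alone, E is the compound's benefit in water, and I is the change in that benefit caused by using another vehicle. Subtracting a matching sham removes B and leaves E + I.

The leftover I matters when a poorly soluble candidate leads investigators to put everything in 10% DMSO. Because I can depend on compound and dose, sharing the solvent does not cancel it. Limited evidence suggests that DMSO can remove most of a soluble silver complex's high-dose benefit. Such a panel needs soluble compounds kept in water, a sham for each vehicle, and extra arms giving soluble compounds in DMSO to estimate I.

Here, every load was made in the same lightly buffered water. There is no cosolvent, so I drops out and the ordinary comparison with one sham estimates E. Proceed as usual.

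1. Calculate each arm's day-five survival, p, as survivors divided by the number of mice, n. Count humane endpoints as deaths.
2. Estimate each benefit as p(treated) − p(sham).
3. Attach a 95% confidence interval, using a method suited to small groups, such as Newcombe's interval.
4. Plot Kaplan–Meier curves and make the planned log-rank comparisons, adjusting for multiple tests.
5. Compare the complexes directly at each dose. The shared sham cancels from these differences. Leave the order unresolved where the intervals are too wide to separate candidates.
6. Compare the two doses of the leading complex, and choose using both survival and tolerability.

The existing seven arms support this analysis, and no additional vehicle groups are needed.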